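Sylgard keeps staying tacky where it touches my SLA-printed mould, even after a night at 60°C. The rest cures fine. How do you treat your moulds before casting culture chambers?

That is cure inhibition, caused by leftover photoinitiator and monomer poisoning Sylgard's platinum catalyst. The usual fix is thorough washing, UV and then heat.

1. Wash the mould twice in fresh isopropanol for 5 to 10 minutes, then let it dry for an hour. Scrub off any tacky PDMS first, or use a new print.

2. Post-cure at 405 nm for 30 to 60 minutes, turning it so that light reaches the recesses.

3. Bake at 120°C for two hours if the resin tolerates it. Otherwise, use 60°C for 48 hours to limit warping.

4. Cure a drop of 10:1 Sylgard on the mould for two to three hours at 60°C. If the underside peels away dry, you're ready to cast. If not, repeat the UV and bake.

If cured PDMS sticks, plasma treat the mould and apply fluorosilane vapour for an hour in a desiccator inside a fume hood. This helps release but won't reliably stop inhibition. For a stubborn resin, a few microns of parylene C makes a good barrier, or you can switch to a resin sold for PDMS moulding.

Discard the tacky chambers, since they can leach into the medium. It's also worth discarding the first good cast from each mould, which picks up the most residue, and checking cell viability on the next.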